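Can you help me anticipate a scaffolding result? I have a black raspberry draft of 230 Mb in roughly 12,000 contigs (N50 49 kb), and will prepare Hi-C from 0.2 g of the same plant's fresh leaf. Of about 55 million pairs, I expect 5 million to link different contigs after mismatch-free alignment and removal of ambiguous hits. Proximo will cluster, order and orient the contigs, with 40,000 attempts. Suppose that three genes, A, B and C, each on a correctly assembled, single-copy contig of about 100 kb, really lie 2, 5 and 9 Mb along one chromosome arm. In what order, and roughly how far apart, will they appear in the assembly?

Let's follow the leaf through the preparation. Grinding releases raspberry tannins and polysaccharides, formaldehyde can fix these onto chromatin, and detergent can break nuclei as well as open them. These effects can hinder digestion and increase random ligation, while chloroplast DNA wastes reads. Mostly, though, we lose yield or gain diffuse background, neither of which favours a particular wrong order. If we get the expected 5 million links, a 100 kb contig should have roughly 4,000, concentrated among its neighbours. We would need to lose most of that local signal to misplace it by megabases.

Next we have the restriction enzyme and the alignment filter, which both sample sequence unevenly. Contigs with few cut sites or many repeats get fewer links, and perfect matching discards some reads from the alternative haplotype. But we are using the same plant, and our three contigs are long and single-copy. Small contigs may be swapped or flipped, whereas these genes are separated by dozens of intervening contigs, whose overlapping contacts constrain the order.

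Finally, we should ask what sets the distances. Proximo joins contigs with nominal gaps, so the spacing is essentially the sum of the sequence placed between the genes. Missing repeats and unplaced contigs shorten it. Halving a distance would require half the interval to be absent, which is unlikely on a chromosome arm when the draft covers 230 Mb of a genome of roughly 240 to 300 Mb.

We should therefore expect A, B, C on one scaffold, or equivalently C, B, A, because its direction is arbitrary. A and B should be about 3 Mb apart, B and C about 4 Mb, and A and C about 7 Mb, probably a little short, by roughly 5 to 20%.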